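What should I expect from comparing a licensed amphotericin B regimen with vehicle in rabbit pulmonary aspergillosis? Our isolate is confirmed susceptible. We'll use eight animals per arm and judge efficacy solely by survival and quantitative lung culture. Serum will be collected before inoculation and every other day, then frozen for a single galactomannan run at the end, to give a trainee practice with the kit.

Resistance is the usual worry, but you have confirmed susceptibility.

More striking is that your baseline samples will be read after the animals are committed. That is costly when a subject can start with so much background that its response is unreadable, since it is then too late for a substitute. Some uninfected rabbits do have persistently high galactomannan, for unknown reasons. Where the index measures efficacy, they mimic treatment failures, and must be found before allocation.

For that to mislead you, though, the index has to feed into your conclusion. Yours rests on survival and culture, which this background doesn't directly affect. The trainee may well find some high baselines without changing your answer.

Expect lower lung counts and probably longer survival with treatment. Randomize as usual, keep every rabbit in both analyses, and run the frozen serum at the end.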